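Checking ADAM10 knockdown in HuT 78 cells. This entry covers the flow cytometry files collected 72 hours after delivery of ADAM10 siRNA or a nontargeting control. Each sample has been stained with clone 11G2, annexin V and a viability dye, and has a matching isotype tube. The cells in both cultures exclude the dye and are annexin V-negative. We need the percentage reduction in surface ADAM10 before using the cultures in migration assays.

An 11G2 signal reflects both how much ADAM10 is present and how accessible its epitope is. On apoptotic T cells, staining can nearly vanish, probably because exposed phosphatidylserine pulls the epitope toward the membrane. Both cultures here are annexin V-negative, so that cause is absent and the ordinary comparison is appropriate.

1. Confirm that the samples share the same antibody concentration and detector settings, because differences in either change fluorescence.
2. Apply the same single-cell and viability gates throughout, because doublets and debris distort intensities.
3. Subtract each isotype median from its matching 11G2 median, because background would make the knockdown look weaker.
4. Calculate percentage reduction as 100 × (1 − corrected knockdown median / corrected control median). Using the nontargeting control accounts for effects of delivery itself.
5. Inspect the histograms, because a median can conceal a subset that took up no siRNA.
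6. Repeat the calculation across independent transfections, because efficiency varies, and report the result as reduced surface ADAM10. No second antibody or biochemical measurement is needed.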